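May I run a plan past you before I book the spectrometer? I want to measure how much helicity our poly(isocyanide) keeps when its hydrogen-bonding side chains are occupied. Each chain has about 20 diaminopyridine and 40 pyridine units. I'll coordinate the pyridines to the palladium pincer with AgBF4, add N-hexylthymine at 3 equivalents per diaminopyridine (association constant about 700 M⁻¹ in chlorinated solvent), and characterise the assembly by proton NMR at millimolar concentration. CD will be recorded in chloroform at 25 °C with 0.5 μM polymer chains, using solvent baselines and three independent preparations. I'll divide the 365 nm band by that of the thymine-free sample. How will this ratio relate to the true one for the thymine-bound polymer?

The ratio depends on how many sites remain occupied in the CD cell. At 0.5 μM chains, there are 10 μM diaminopyridine sites and 30 μM thymine. The dissociation constant is 1/700 M, or about 1.4 mM, nearly fifty times the thymine concentration, so occupancy is only about 2%. By comparison, an NMR sample with 1 mM sites and 3 mM thymine is about 60% bound.

Having twenty sites per chain does not rescue this, because each thymine binds separately, and these hydrogen bonds re-equilibrate almost immediately on dilution. Even half occupancy would require an affinity roughly sixty times higher, far beyond likely differences among chlorinated solvents.

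The measured ratio will therefore be close to 1 whatever the true value, hiding any loss of helicity. If full binding halved the band, a proportional response would give about 0.99.

Instead, keep the polymer dilute and titrate N-hexylthymine to millimolar levels. About 13 mM gives 90% occupancy, solubility permitting. Thymine absorbs negligibly at 365 nm, although matched thymine blanks should be recorded. Use ethanol-free chloroform, keep the palladium and silver identical in the reference, and extrapolate the ratio against calculated occupancy to full binding.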